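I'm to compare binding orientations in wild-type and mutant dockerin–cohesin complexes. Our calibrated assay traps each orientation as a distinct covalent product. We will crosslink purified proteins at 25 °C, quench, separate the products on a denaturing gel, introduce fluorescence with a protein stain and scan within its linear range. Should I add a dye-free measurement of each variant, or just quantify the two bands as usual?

I'll be judging a mutation through a dye's signal, which gives me pause. Anything attached near an interface can favour one arrangement. In single-molecule FRET, even a terminal dye can help a weak mutation erase an orientation that would otherwise remain the majority, while wild type shows both. That calls for independently measuring labelled and unlabelled mutant.

But the dye must be present while the partners can still choose an orientation. Mine arrives after they have been locked together, denatured and separated. It can't move protein between bands.

I'll quantify as usual: subtract background, apply the calibration and report each orientation's share.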